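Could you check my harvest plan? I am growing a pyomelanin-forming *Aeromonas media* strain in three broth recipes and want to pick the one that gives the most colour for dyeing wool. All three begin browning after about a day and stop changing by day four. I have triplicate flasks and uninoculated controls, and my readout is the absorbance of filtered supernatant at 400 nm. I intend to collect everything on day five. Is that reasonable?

Yes, day five suits your question. A late harvest causes trouble when someone is looking for the free precursor, homogentisate, by HPLC. That compound can largely disappear while the broth is still darkening, so it has to be sampled at the first visible colour. You are measuring the pigment itself, which accumulates as the precursor is used up. An early reading would mostly tell you which recipe starts soonest.

1. Collect all flasks on day five, and check that they have lost similar volumes to evaporation.
2. Remove the cells at 16,000 × g for 10 min and filter the supernatants.
3. Read each at 400 nm against its own uninoculated broth, since the recipes may differ in background colour.
4. Dilute dark samples and their blanks equally to stay within the instrument's linear range, then multiply by the dilution factor.
5. Compare the means and the spread among replicate flasks.

Choose the recipe with the highest corrected absorbance, and dye a swatch to confirm that you like the shade.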